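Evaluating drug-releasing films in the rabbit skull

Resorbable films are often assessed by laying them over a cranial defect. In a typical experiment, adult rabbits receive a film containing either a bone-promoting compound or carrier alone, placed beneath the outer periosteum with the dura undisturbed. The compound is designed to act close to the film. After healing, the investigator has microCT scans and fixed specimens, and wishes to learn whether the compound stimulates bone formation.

A local treatment should be judged first in the tissue it reaches. Skull defects gain bone on the outer surface, at the leading edge and along the dura. The overall fractional change is the sum of each site's share multiplied by its fractional change. Thus a 50% gain at a site supplying one fifth of new bone adds only 10%, and old bone in the scan dilutes this further.

In mouse parietal defects, the dural side contributes around 60%, so manipulations that largely miss it, such as SMA-CreERT2 deletion, can appear ineffective. Rabbit shares must be measured afresh in controls.

First map exposure, for example with labeled compound, and designate new bone area at exposed sites as primary. Prepare central decalcified sections stained with hematoxylin and eosin, retaining both surfaces and a fixed flank long enough to contain the new growth. Distinguish old bone by its cement line, staining and collagen alignment. Outline the three sites separately, average per rabbit, and compare treatments within each. Poorly exposed sites provide an internal comparison, while pooled microCT serves as a secondary outcome.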